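A plant geneticist would naturally assume that a mutant with poor cell-to-cell transport must stop a leaf-bleaching RNA from spreading out of the veins. Often the bleaching remains, probably because sap and a less affected class of channels also carry the RNA.

A biochemist might equally expect an activating mutation to make the protein vinculin condense into droplets with talin. It doesn't, because two contacts keep vinculin folded shut and the mutation loosens just one. In each case, the outcome has two supports, and survives the removal of one.

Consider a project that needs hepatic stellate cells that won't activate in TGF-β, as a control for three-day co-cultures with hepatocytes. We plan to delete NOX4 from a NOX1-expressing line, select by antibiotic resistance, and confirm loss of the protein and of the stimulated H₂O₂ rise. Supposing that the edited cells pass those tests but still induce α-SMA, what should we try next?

The deletion removes one support, and NOX1 may be the other, like the sap or the remaining contact. Abandoning oxidases now could mean discarding the right target.

A missing rise can conceal a raised baseline. In NOX4 knockouts, NOX1 can sustain high basal H₂O₂ with no change in its own expression, while the shared subunit p22phox increases. Because experience varies between laboratories, first establish that this is happening. Compare H₂O₂ per milligram of protein per hour in parental and edited cells, with and without 2 ng/mL TGF-β1 for 24 hours, and blot for p22phox and the other partners.

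If output is high and flat, remove NOX1 too. Vinculin tolerates permanent changes to both contacts, but stable double knockouts have proved elusive in these cells, for unknown reasons. Use NOX1 siRNA, and require peroxide and α-SMA induction to stay down for the full three days.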